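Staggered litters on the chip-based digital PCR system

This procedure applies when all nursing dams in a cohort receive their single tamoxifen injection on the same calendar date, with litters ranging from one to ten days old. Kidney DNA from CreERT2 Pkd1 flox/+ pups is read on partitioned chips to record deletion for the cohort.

1. Measure Pkd1 separately for each age at injection, because measured deletion can fall tenfold or more across this range, outpacing growth. The exact decline is uncertain.
2. Confirm inside/outside copy ratios with a calibrated recombined-junction assay at every age, because excised circles can register as undeleted on any instrument.
3. Plan for 1% or less in litters injected after week one. Combine chips to reach 100 junction positives, which gives about 10% counting error.
4. Include day 2 and uninduced DNA to reveal assay failure and background.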